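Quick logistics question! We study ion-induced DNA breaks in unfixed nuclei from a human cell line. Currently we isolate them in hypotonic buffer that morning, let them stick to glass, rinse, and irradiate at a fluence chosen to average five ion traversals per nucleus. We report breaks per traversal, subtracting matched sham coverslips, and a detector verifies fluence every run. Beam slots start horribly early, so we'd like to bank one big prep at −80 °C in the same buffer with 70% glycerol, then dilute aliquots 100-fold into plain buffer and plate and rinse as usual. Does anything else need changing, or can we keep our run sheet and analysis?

Breaks per traversal depends on a measured number of breaks and an inferred number of traversals, and banking could affect either.

Freezing may add background breaks, but shams from the same thawed aliquot will reveal and subtract them. Glycerol could suppress radiation damage by scavenging hydroxyl radicals, which shams would miss. A 100-fold dilution leaves 0.7%, roughly 0.1 M, which would matter if it remained during irradiation. However, glycerol leaves isolated nuclei readily, and plating followed by a rinse should remove most of that remainder.

The traversal count is less well protected. It equals fluence multiplied by the projected area of a nucleus on the glass, and the detector verifies only the first factor. The present fluence gives five traversals for fresh nuclei swollen in hypotonic buffer. Concentrated glycerol, cold storage and abrupt dilution can alter chromatin compaction and the nuclear envelope, and hence how far nuclei swell and flatten. They may recover their original footprint, but returning them to the original buffer does not guarantee it.

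If the diameter were 20% smaller, for example, the area would fall to 64% and the average nucleus would receive 3.2 traversals. The same DNA would still receive the same dose, so breaks per nucleus could look entirely familiar, with clean shams and a correct detector reading. Dividing by five would nevertheless understate the true breaks per traversal by 36%, because each ion now crosses more DNA. Nothing on the run sheet as described would expose this risk.

Before committing the large prep, freeze a small portion, take it through the full dilution, plating and rinse, and compare its projected areas with those of fresh nuclei, imaged unfixed in irradiation buffer after the usual delay. If the areas agree, bank the prep and keep the run sheet and analysis. If they differ, reset the fluence and traversal calculation from the banked area, and treat those results as a separate series, since a traversal no longer samples the same amount of DNA.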